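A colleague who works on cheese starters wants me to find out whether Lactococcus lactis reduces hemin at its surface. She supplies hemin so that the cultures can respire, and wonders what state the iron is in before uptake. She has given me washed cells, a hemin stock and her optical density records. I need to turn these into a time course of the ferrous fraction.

Ordinarily I would suspend the pellet in alkaline 40% pyridine, but that could create the very ferrous heme I am looking for. With yeast it pushes the 557 nm peak up over time, most likely by letting reductants out of the cells.

My starting point will be 10% pyridine in 0.2 M NaOH, with only 1–2 minutes of contact. I'll pellet the bacteria immediately and adjust the separated extract to 20% pyridine. Solutions must be deoxygenated and free of ferricyanide, and cuvettes must be closed inside the anaerobic chamber.

These conditions have only slim support even in yeast, and a bacterial envelope may respond differently. I'll therefore extract matched pellets at 10%, 20% and 40%, scan each repeatedly for 15 minutes, and add dithionite to see how much heme came off. The weakest mixture with a flat signal and enough recovery wins.

Then I can plot 100 × A557 before dithionite / A557 after against incubation time. I'll tell her that a flat signal still leaves open a quick burst of reduction during extraction.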